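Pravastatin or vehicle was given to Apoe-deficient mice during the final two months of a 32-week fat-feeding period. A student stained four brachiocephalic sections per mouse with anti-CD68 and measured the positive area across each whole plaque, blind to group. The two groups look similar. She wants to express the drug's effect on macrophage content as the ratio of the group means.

Stained area is roughly S = kMf, where M is macrophage number, k is area per cell and f is the share labelled. With similar cell sizes:

S(treated)/S(control) ≈ M(treated)/M(control) × f(treated)/f(control).

For Mac-2, the last factor causes trouble, because galectin-3 marks a subset that contracts in advanced plaques and expands with statins. This student, however, used CD68, the broad marker against which that subset is measured. Cells count whether or not they express galectin-3, so that factor drops out.

She should average sections within each mouse and report the ratio as planned, with its confidence interval.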